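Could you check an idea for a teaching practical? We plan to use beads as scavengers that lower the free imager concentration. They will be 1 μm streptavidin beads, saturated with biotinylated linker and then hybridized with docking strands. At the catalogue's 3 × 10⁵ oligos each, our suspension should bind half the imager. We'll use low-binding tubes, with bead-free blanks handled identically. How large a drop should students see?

Loss to the tube walls is the usual concern, but your blanks account for that.

I'm more troubled that the prediction treats advertised capacity as working binding sites. Uptake depends on the sites a molecule can get to, and a densely loaded surface may offer far fewer, perhaps because neighbours obstruct one another. That mechanism hasn't been tested.

Your docking strands must first reach the linkers and then be reached by imagers. I'd expect a barely detectable drop, from which students might wrongly conclude that the strands don't pair.

This preparation can give hundreds of accessible sites per bead, about a thousand times below the catalogue value. Only one product supports that figure, so count yours before fixing the bead dose. Record DNA-PAINT movies of whole beads with HILO and an astigmatic lens, starting at 500 pM for 30 minutes. Merge consecutive localizations into events, then invert a kinetic simulation to turn each bead's total into sites. Recalculate the uptake from those counts, using the same on-rate in both the simulation and your binding calculation.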